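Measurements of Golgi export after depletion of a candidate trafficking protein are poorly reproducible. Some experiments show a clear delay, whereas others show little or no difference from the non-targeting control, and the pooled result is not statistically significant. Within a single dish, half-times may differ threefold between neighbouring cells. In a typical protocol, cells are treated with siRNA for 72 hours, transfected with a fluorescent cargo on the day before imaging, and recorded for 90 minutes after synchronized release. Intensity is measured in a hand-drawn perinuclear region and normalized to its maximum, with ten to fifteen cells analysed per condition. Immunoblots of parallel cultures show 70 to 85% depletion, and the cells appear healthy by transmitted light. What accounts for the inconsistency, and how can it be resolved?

The likeliest cause is variable cargo expression after transient transfection, compounded by small samples. Highly expressing cells can saturate export machinery, so ten to fifteen cells may give very different averages by chance. The present data neither establish nor exclude a delay.

The main causes and remedies, in order of likelihood, are as follows.

1. Cargo load varies. Plot half-time against initial whole-cell fluorescence in the existing movies. If they correlate, apply one predefined expression window to all conditions, and move to a stable line sorted for low expression.
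2. Depletion varies between cells. A blot showing 80% loss can conceal unaffected cells, and the imaged cells may be unrepresentative. Fix and stain after imaging on gridded dishes, then relate half-time to residual protein.
3. The measurement mixes arrival with exit. Hand-drawn regions also include ER and endosomes, and normalizing to a noisy maximum distorts the curve. Segment a Golgi marker in every frame, subtract background, divide integrated Golgi signal by whole-cell signal, and report time to peak separately from subsequent decay.
4. Release conditions drift. This is the main suspect if control half-times shift between days. Measure the temperature in the dish, use prewarmed release medium, standardize confluence, and image control and depleted cells together in a multiwell chamber.

Reanalysis is the quickest first step, since it tests the first and third causes without new experiments. The next run should include 40 to 50 cells per condition, two independent siRNAs and a positive control such as a PKD inhibitor. Plan about four independent experiments, analyse them blind, and compare log-transformed experiment medians with a paired test, rather than pooling cells.

A delay that follows depletion should be confirmed by siRNA-resistant rescue. If the result remains ambiguous, use a degron or pooled CRISPR knockout, with surface arrival measured by flow cytometry. A narrow confidence interval around zero would then argue against a substantial role for that cargo.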